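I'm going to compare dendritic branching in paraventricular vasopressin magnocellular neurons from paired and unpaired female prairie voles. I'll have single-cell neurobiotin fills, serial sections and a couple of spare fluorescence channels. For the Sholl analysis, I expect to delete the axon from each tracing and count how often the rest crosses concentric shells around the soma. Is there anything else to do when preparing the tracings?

A fill labels axons and dendrites alike, and a magnocellular neuron can have more than one process that looks axonal. In adult male rats, paraventricular vasopressin cells can send several from the soma or proximal dendrites. Whether female voles share this is not established, so check before deleting just one fiber. Any others left in the tracing would be counted as dendritic crossings, especially in the outer shells.

1. Screen sections outward until the label runs out, and record how far each fill extends.

2. Use your spare channels for vasopressin and vesicular glutamate transporter 2 (vGluT2). Complete that imaging before any diaminobenzidine development.

3. Match adjacent sections by their vessels, ventricles and tracts, and follow every process at 100× as far as it goes, even beyond your largest shell. This step matters most, since the first stretch of a fiber may not reveal its class.

4. Identify any main axons by their course toward the pituitary, and keep looking after you find one. Log their branches as collaterals.

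5. Examine the other origins, including those on proximal dendrites. Mark a process as axon-like if it keeps the same diameter for a long way, divides extensively into thin strings of beads, or carries vGluT2. Look for strong, granular vasopressin labeling as well. Put other short, finely beaded processes in an ambiguous group.

6. Count independent origins separately from collaterals. Two or more that qualify with unbroken traces mean multiple axon-like processes, and one means one detected. If none qualifies or you lose continuity, the number is unresolved.

Where you find one axon and otherwise ordinary dendrites, run the analysis as you planned. Where you find additional axon-like processes, start by moving them out of the dendritic tracing and reporting their origins and branch points separately. Then compare the paired and unpaired animals using Sholl curves for ordinary dendrites, and repeat the comparison with the ambiguous group added.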